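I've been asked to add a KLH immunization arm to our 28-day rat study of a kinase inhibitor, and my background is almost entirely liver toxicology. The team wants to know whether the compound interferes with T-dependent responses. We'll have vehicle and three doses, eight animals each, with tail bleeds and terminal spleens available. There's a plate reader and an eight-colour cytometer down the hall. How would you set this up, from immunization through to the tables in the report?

I'd immunize the main study animals and make anti-KLH antibody the primary endpoint.

1. Pre-bleed, then give 300 µg KLH per rat intravenously, without adjuvant, on day 15. Continue dosing.
2. Add a positive control group, such as oral cyclophosphamide at 5 to 10 mg/kg/day.
3. Bleed on day 20 for IgM and day 29 for IgG.
4. Run serially diluted sera by ELISA, balancing groups across plates with a shared reference pool.
5. Weigh spleens, fix part, and count and stain a weighed portion for viability, CD45, CD3, CD4, CD8, CD45RA and CD161.
6. Tabulate geometric mean titres, confidence intervals, percentage of vehicle and responder numbers, comparing log titres by Dunnett's test. Separately tabulate spleen weights, absolute subset counts and individual data.

Responses vary widely, so eight rats may miss modest suppression. Check body weight and thymus histology for confounding stress.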